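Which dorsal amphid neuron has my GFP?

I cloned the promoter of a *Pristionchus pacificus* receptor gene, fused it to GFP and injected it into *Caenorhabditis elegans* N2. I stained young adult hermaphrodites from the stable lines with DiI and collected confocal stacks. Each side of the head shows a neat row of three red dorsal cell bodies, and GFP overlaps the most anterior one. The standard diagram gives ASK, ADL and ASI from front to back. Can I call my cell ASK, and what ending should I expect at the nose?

The animals under your objective are N2 adults, which are just what the standard diagram describes. Yes, your cell is ASK.

Reading names from that diagram goes wrong when the stained worm belongs to a species in which different neurons take up dye. *P. pacificus* also shows three dorsal cells, but they are most likely ADF, ASK and ADL, so its front cell has two cilia on a bulbous base. There, you would anchor the names on an independent feature, such as ADL's axon route. In your experiment, only the promoter comes from *Pristionchus*. The neurons taking up DiI belong to *C. elegans*, so proceed as usual.

1. Orient each stack, using the pharynx for the anterior end and the vulva for the ventral side.
2. Work on one side of the head at a time, so that a projection does not merge the left and right rows.
3. Label the dorsal cells ASK, ADL and ASI from front to back. The other filled amphid neurons, AWB, ASH and ASJ, lie more ventrally.
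4. Score the overlap in single optical sections, as for any colocalization. GFP and DiI should occupy the same cell body.
5. Follow the green dendrite to the nose. Expect ASK to end in one simple cilium in the amphid channel. The member of this row with two cilia is ADL, the middle cell.

With all three cells clearly filled, you do not need a second dye or an axon reconstruction to make the call.

Report that the *P. pacificus* promoter drives expression in *C. elegans* ASK. Where the gene is expressed in its native species is a separate question, because a promoter need not label the same neurons in both hosts.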